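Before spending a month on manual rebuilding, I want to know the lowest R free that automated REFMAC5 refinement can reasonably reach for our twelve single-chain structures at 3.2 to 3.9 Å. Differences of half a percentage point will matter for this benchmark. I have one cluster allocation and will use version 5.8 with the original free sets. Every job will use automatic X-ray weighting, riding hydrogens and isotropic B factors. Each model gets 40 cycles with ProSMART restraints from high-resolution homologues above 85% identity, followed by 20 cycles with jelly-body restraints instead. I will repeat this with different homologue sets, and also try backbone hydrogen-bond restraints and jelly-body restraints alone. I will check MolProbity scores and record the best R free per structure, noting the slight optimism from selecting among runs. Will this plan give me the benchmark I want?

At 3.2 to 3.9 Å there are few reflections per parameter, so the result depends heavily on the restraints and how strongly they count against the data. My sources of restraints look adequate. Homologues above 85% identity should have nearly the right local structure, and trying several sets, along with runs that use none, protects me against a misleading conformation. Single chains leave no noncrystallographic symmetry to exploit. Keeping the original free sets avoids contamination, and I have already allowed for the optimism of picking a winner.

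One more source of restraint is present in every job, namely the contacts made by riding hydrogens. On paper they cost no parameters and should only help. The experimental evidence for this version of REFMAC5, though thin, points the other way, because at resolutions worse than 3 Å hydrogens tend to leave R free about half a point higher, and occasionally more than a point. Why they do so is unknown, and a minority of structures gain slightly.

Would my plan reveal such a penalty? Every homologue set would carry it, so the runs could agree closely, with respectable MolProbity scores, while all missing the lowest value by as much as my tolerance. As written, the plan is unlikely to give the benchmark I want.

I will run the protocols with MAKE HYDROGEN NO, and pair one homologue protocol per structure with an otherwise identical job that keeps hydrogens, to see whether any of my twelve is an exception. Automatic weighting can stay, since fixed weights seldom improve on it in this setting. The best R free from that set will be the figure that manual rebuilding has to beat.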